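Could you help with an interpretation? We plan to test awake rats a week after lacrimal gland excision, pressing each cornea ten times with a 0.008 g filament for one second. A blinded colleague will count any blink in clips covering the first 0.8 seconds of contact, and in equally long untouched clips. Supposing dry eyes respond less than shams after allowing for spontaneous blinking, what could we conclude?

You mention counting "any blink", so I checked whether one number might be covering responses that move in different directions. A rise in one can conceal a fall in another. At this stage after surgery, eyes can blink less during pressure yet often on release, and adding the two can suggest hypersensitivity.

For that to happen, release blinks must get into the count. Your clips end before you withdraw the filament, so they contain none.

Score the clips as planned, calculate the percentage of presses with a blink for each eye, and compare with shams. A reliably lower score would support reduced responsiveness to corneal pressure, at that force and time after surgery.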